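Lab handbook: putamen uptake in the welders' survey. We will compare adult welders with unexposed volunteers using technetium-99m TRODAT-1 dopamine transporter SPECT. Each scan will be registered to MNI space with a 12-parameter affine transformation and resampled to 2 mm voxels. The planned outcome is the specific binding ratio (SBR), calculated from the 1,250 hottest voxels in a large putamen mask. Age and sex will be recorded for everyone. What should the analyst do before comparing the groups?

1. Calculate DET = |det(A[:3,:3])| for each scan, where A maps native to template millimeters without voxel-size scaling. Smaller heads must have larger values. With the tracer FP-CIT, a fixed voxel count gives higher ratios in smaller heads, and a similar trend here could distort the group comparison.

2. Calculate SBR = (mean / reference uptake) − 1 twice, averaging first 1,250 voxels and then round(1,250 × DET^0.6). The second count is the first remedy to try, because it removes about half the trend in multiple-pinhole FP-CIT images without attenuation or scatter correction.

3. In the unexposed volunteers, regress each version on DET, age and sex. Scaling is untested with TRODAT-1, so these slopes decide the choice.

4. Adopt the scaled count if a positive slope shrinks and the spread narrows. Keep the fixed count if there was no slope or scaling turns it negative. If most of the slope survives, use fixed-count SBR − μ × (DET − mean DET), taking the slope μ and the mean from a large volunteer group.

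5. Apply the chosen calculation to both groups, so that their values are comparable.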